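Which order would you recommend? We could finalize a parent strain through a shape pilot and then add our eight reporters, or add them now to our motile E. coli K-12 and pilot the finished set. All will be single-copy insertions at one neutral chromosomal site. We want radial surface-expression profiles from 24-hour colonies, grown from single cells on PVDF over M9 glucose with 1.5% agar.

Copy-number variation is the common headache with reporters, but chromosomal insertion spares you that.

What decides the order is the spacer between your cells and the material expected to pin them down. Anything held away from its restraint may move, and movement scrambles spatial patterns. Your spacer is PVDF, on which K-12 forms off-centre, variable colonies. Equal radii would then represent unequal distances from the edge, blurring your gradients, and you could end up remaking eight strains.

Settle the parent first. Agar at 1.5% doesn't suppress flagellar motility on the filter, so delete fliC, while keeping flu and fimA, which don't prevent reproducible shapes. Pilot it against the wild type at 24 hours, confirm round outlines and matching height profiles across directions, and then put all eight reporters into that ΔfliC strain.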